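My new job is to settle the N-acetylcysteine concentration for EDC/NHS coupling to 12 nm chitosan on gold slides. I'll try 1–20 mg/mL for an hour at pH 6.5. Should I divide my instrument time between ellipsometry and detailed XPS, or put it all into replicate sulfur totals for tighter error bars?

A total pools every form of an element, and replication won't stop unwanted forms from inflating it. I'm reminded of dye-labelled virus-like particles, where a bright preparation can owe nearly all its signal to contaminating vesicles.

My unintended recipient would be the gold. Excess thiol apparently pushes thin chitosan off and binds the metal, so my highest sulfur could mark my worst coating.

I'll divide the time, then, and judge intactness first. Any film thinner than a buffer-only control, with gold climbing above that control's level, is out. Those signs precede detectable gold thiolate at 162 eV, which also disqualifies a film. Among the rest, I'll take the lowest concentration at which the 164 eV sulfur stops increasing.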